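Dear Tomas,

Anything compared with its own absence collects credit for whatever accompanies it. Tiny lipid-protein disks that deliver a growth signal to mouse blood progenitors can increase cell numbers even when empty, for unknown reasons. Against plain buffer, the cargo gets credit for that growth.

Likewise, delivery particles assayed for a light-producing tag can give signal without any tag, possibly because their own proteins weakly activate the detection enzyme. A particle-free blank misses this, and the tagged protein is overestimated.

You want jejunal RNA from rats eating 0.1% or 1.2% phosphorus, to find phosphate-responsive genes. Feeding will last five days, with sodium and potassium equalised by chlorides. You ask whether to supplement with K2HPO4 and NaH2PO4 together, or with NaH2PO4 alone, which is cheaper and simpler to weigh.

Your supplement is a package too, with phosphate as cargo. The dihydrogen salt also delivers acid, which matching sodium leaves uncontrolled, so acid-responsive genes could join your list. Even intestinal uptake can rise on acidic high-phosphate diets, a paradox not reproduced at matched pH. Its cause is unsettled and other laboratories' findings vary.

Take the mixture, since here you can reduce the carrier's effect at source. Begin with 41.3 g K2HPO4 and 17.7 g NaH2PO4 per kilogram, and adjust both diets to pH 7.2 in identical slurries. Check urine pH and blood bicarbonate, and include a small acidic-diet group to see whether formulation matters for your genes.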